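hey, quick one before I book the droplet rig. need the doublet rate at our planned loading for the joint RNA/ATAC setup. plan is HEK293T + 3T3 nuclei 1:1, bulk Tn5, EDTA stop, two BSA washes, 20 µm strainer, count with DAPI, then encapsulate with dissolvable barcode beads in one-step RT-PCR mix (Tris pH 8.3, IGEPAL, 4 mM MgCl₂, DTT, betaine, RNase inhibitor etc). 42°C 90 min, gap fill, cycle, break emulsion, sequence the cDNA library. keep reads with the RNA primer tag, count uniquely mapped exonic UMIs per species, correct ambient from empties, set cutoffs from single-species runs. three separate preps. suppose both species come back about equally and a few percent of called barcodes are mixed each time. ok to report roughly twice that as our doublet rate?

Doubling rests on mixed pairs being a fair sample of all pairs. With equal species proportions and random encapsulation, half of doublets are human plus mouse, and the remainder are invisible same-species pairs. The balanced recovery supports that factor, which is forgiving: even a 60:40 split only moves it to about 2.1. Triplets contribute little when mixed barcodes are a few percent.

The joint chemistry deserves a closer look. EDTA stops Tn5 by binding magnesium without necessarily removing the enzyme, so residual activity could return in the RT mix. Tagmented genomic DNA also shares the droplet with cDNA. However, the washes remove free enzyme, and the primer tag and exon filters limit genomic reads. More decisively, any surviving molecule still comes from the nucleus in that droplet and carries its species identity. Such artefacts could distort expression measurements, but would not turn a human singlet into a mixed barcode. Similarly, any UMI inflation during cycling should also occur in the single-species runs used for cutoffs.

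Ambient RNA can cross between species, but correction from empties addresses it directly. Unequal RNA content could hide the weaker partner in a doublet, although similar recovery of both species suggests that each clears detection. Pairs left over from incomplete dissociation would be disproportionately same-species and escape the doubling. Yet these cell lines generally yield well-separated nuclei, straining removes larger clumps, and substantial pairing would be visible during DAPI counting. Aggregates formed during the shared tagmentation and washes should include both species and be counted appropriately.

Go ahead as planned and report roughly twice the mixed fraction as the estimated doublet rate among RNA-called barcodes at this loading, alongside the observed fractions from the three preparations. The remaining risk is a modest bias from faint partners or pre-existing pairs, and nothing described suggests that it is large enough to justify changing the protocol. Confidence in that approximate figure is fairly high for these nuclei.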